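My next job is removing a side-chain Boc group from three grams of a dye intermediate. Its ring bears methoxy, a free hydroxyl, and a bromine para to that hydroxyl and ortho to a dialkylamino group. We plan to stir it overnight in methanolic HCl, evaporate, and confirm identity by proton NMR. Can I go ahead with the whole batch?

The plan counts on an aggressive reagent touching only one site in a molecule with another reactive region. Such reagents act wherever they can, leaving close relatives that pass for the target. Crystallographers meet this when a kinase, supplied to phosphorylate a peptide, probably modifies its linker too, and the linker is then mistaken for the bound peptide.

My second site would be the electron-rich brominated ring. I could overestimate purity, especially since a chloro analogue would share the aromatic splitting pattern.

During MOM removal from this kind of ring, HCl can remove bromine or exchange it for chlorine, probably by reversing bromination. Boc removal is untested, so the batch waits for two small trials. One gets HCl. The other gets the matching acid, HBr, from 4 equivalents of acetyl bromide added slowly in dry methanol at −60 °C, then warmed after 30 minutes. I'll check both by LC-MS for losses of 78 and 44 units, and if HBr is clean, scale it up and evaporate to the hydrobromide.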